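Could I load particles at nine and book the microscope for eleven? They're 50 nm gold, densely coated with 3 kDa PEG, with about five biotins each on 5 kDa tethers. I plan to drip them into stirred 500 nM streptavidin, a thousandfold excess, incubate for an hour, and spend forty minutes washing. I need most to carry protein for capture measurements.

Clumping is the usual fear, but slow addition to stirred, excess protein keeps it rare. Your timetable depends more on having a few binding sites in a crowded layer, since sites screened by their neighbours fill slowly. When tether and background PEG are equally long, streptavidin association drops to roughly 10²–10³ M⁻¹s⁻¹, probably through burial, and an hour with dilute protein leaves most particles empty.

That requires neighbours long enough to cover the biotin. Your 5 kDa tethers reach beyond the 3 kDa coat, and in that arrangement a few hundred nanomolar streptavidin gives around nine-tenths of full loading within an hour. Keep the incubation as written, wash at ten, and start measuring capture at eleven.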